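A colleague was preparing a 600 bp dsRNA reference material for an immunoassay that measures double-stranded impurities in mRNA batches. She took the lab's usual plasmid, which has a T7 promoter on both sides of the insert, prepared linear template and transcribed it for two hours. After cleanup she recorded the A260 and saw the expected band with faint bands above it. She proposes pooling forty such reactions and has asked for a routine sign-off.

Switch to a template in which two promoters face outward into separate copies of the insert before committing those reagents. Her bench work is sound, but promoters aimed at each other deliver only about a third to a seventh as much dsRNA, probably because their polymerases clash. Pooling merely repeats the loss.

She should place the T7 promoters back to back across a spacer of about 225 bp, with an identically oriented insert on each side. Flipping one copy would produce just one kind of strand. If the repeats hinder synthesis, the halves can be assembled separately.

The upper bands may be multimers, which matter in a reference material. Adding three terminators after each copy and trimming with RNase T1 should leave fewer than run-off transcription does. She should therefore linearize in the backbone, transcribe, and digest with both DNase and RNase T1 ahead of cleanup and A260 measurement.

The gain is not established for every target or kit. One small side-by-side reaction, judged by full-length product on a native gel, will settle her batch size.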